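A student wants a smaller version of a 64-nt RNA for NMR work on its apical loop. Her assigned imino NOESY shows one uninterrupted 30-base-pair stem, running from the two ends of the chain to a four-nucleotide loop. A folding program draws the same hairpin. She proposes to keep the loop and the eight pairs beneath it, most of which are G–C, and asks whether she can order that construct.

**1. What is the flaw in the usual practice of cutting where a diagram suggests?**
In multidomain RNAs, cuts can free strands to mispair or remove unpredicted contacts. Folding may then fail and return as length falls, requiring a 10-nt ladder continued past failures and finished in single nucleotides.

**2. Does that danger apply here?**
No. Her assignments establish one continuous stem. Each deleted nucleotide leaves with its partner, and there is no second domain to contact.

**3. What should she do?**
She should order the 20-nt hairpin and compare its imino spectrum with the original as usual.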